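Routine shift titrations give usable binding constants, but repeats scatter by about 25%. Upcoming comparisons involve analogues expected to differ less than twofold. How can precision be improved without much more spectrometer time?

Measure the analogues against each other in the same tube. In a competition titration they share the same free titrant concentration, temperature and solvent, so most errors cancel, and affinity ratios good to 5 to 10% are realistic. With 25% scatter, the ratio of two separate measurements is uncertain by about 35%.

1. Mix two or three analogues at about 0.5 mM each, including one common reference compound in every set. Each needs a resolved signal in fast exchange. Check that the shifts match those of the separate compounds, since changes suggest that they interact.

2. Add their binding partner over 10 to 12 points, finishing as near saturation as practical. Make the titrant up in the analogue solution to avoid dilution, and include an internal shift standard.

3. Calculate each bound fraction, f, as the shift change divided by its limiting value. The ratio of association constants is KA/KB = fA(1 − fB)/[fB(1 − fA)]. Use points between about 20 and 80% bound, where the ratio should stay constant. A trend suggests a wrong limiting shift or another equilibrium.

If signals overlap or saturation is out of reach, keep separate titrations and tackle the likely sources of scatter in this order.

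1. Stock concentration errors pass directly into Kd. Weigh at least 10 mg, check additions by mass, and use one titrant batch throughout.

2. Incomplete curves let Kd trade off against the limiting shift. Redistribute the existing points over roughly 0.2 to 10 times Kd, as solubility allows, and fit several signals to one shared constant with the exact 1:1 equation. This is usually more precise than averaging separate fits, where small or nearly linear shifts can contribute extreme values.

3. Conditions drift between runs. Regulate the temperature, and match pH and ionic strength, or water content in organic solvents.

Before making new samples, refit some old repeats globally. If the scatter shrinks, the analysis was the main problem. If individually tight fits still disagree between days, concentrate on stocks and conditions. When ranking close analogues, check that their order survives leaving out each signal in turn, since one proton can tip it.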